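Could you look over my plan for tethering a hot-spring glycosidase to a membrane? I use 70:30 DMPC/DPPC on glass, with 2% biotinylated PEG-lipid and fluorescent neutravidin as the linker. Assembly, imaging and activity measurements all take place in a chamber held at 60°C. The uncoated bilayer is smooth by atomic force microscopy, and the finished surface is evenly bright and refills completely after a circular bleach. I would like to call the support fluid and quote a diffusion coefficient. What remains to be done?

Compare your working temperature with the top of the mixture's melting range. Your lipids should finish melting near 31°C, and you keep them at 60°C throughout. With nearly 30 degrees to spare, you can take the phase diagram and recovery at face value.

The margin matters because attached neutravidin seems able to produce tiny gel patches in bilayers that have only just melted. Those patches leave the fluorescence smooth and the recovery complete. Had you been working at 37°C, I would have asked for height images before and after coupling and a fully fluid diffusion standard. At your temperature, that concern does not justify extra experiments.

Finish with the ordinary analysis.

1. Correct the recovery curves for background and fading during imaging.
2. Obtain the mobile fraction from (final − postbleach)/(prebleach − postbleach).
3. Provided the bleach was brief and uniform, use its radius w and recovery half-time t to obtain D = 0.224w²/t.
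4. Average across independent bilayers, and report a fluid support with that tether diffusion coefficient at 60°C.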